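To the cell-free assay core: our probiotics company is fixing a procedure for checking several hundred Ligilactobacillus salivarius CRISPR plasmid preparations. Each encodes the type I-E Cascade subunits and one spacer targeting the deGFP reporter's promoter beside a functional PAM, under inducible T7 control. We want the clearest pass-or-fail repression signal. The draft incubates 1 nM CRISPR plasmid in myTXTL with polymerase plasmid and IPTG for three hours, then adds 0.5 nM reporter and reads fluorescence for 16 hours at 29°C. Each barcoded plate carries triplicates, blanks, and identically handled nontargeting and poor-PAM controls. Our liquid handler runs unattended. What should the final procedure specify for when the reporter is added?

What could make a good preparation look like a failure? The most obvious cause is reporter expression before Cascade is ready. T7 polymerase must first be made, then the subunits and guide must be expressed and assembled. Because deGFP is stable, anything produced during that lag stays in the reading even if the promoter is later fully blocked. Adding everything together would therefore narrow the gap between pass and fail, whereas a three-hour head start lets the reporter meet complexes that have already formed.

The opposite error would be a dark well caused by tired extract. Three hours uses some of the reaction's capacity, but myTXTL normally remains productive well beyond that at 29°C, and 1 nM CRISPR plasmid is a modest load. More decisively, the nontargeting control ages for the same time and makes the same proteins. General exhaustion or expression burden would lower its signal too, so we would not mistake either for targeting. The poor-PAM control further ties the difference to proper recognition, and Cascade can block a promoter without Cas3.

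That leaves the practical cost of a second addition. A missed reporter dispense could mimic repression, but triplicates should expose isolated misses, and the controls would reveal a plate-wide fault. Evaporation and handling are shared with the controls on each plate. Since the liquid handler runs unattended, the wait costs no staff time, and removing it would only shorten a nineteen-hour run to sixteen. Extending it would spend more of the extract's useful life for a diminishing gain in assembled Cascade.

We should keep the drafted timing: add reporter to 0.5 nM after three hours of incubation with CRISPR plasmid, polymerase plasmid and IPTG, then read for 16 hours at 29°C. This is very likely to separate passes from failures more clearly than adding reporter at the start.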